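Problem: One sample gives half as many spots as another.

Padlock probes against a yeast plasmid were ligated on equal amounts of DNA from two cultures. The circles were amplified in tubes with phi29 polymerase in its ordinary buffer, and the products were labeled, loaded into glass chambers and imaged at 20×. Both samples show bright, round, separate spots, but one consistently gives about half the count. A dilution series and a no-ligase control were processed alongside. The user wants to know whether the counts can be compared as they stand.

Spot counts measure circles only as long as each product appears as a single detectable object. That breaks down when circles are tethered to streptavidin-coated glass and amplified there in ordinary buffer. The growing products spread into faint shapes with several peaks, which get missed or split, and the cure is 15% PEG 4000 during amplification.

These products, however, were made in tubes and met the glass only after they had finished growing. DNA made in solution coils up by itself, consistent with the round spots seen here. There is no reason to repeat the work with PEG. It appears to offer nothing in solution, although the evidence for that is preliminary.

Keep the buffer and analyze as usual. Average at least three fields per sample with the same threshold, and subtract the no-ligase background. Check that both samples fall where the dilution series has a log-log slope near one. If they do, report a roughly twofold difference. Absolute plasmid numbers also require calibration of ligation and handling losses.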